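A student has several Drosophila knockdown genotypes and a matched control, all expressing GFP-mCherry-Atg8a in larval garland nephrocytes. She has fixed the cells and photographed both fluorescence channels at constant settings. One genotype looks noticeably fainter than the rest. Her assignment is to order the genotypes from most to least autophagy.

**Question 1. Should she count red-only puncta, as she would in fat body?**

No. Nephrocytes probably consume the reporter too fast to display large, scorable vesicles, and their mCherry signal is unreliable. Reporter builds up when autophagy stops, so counting bright objects could reverse her order.

**Question 2. What should she calculate, and where does the faint genotype belong?**

She should trace whole cells in a consistent plane and take mean GFP minus background. After selecting cells by one rule and averaging them per animal, she divides each animal's value by the average for control animals. Animals are her replicates. A result under one suggests more autophagy, so the faint genotype provisionally ranks highest.

**Question 3. What would make that conclusion credible?**

The approach has limited support and has not behaved alike in every lab. She should check that Tor knockdown decreases GFP and Atg5 knockdown increases it in her hands. Since reduced synthesis or larger cells could also explain faintness, she should seek autophagic vesicles by electron microscopy.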